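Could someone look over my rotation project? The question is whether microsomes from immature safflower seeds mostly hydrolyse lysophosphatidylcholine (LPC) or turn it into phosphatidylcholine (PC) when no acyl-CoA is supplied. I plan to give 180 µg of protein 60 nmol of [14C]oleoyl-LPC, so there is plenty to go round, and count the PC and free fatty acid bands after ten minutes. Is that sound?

The dose could decide your answer. These membranes make mainly PC when added LPC is near their own level, whereas a large excess can give mainly free fatty acid and mask transacylation. Evidence for that shift is limited, so compare your 60 nmol with one and ten times the endogenous pool, keeping protein fixed and including a heated blank.

Count diacylglycerol as well. It probably derives from new PC, so give totals with and without it. For the main experiment, measure your membranes' LPC and add a similar amount, likely around 2 nmol per tube.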